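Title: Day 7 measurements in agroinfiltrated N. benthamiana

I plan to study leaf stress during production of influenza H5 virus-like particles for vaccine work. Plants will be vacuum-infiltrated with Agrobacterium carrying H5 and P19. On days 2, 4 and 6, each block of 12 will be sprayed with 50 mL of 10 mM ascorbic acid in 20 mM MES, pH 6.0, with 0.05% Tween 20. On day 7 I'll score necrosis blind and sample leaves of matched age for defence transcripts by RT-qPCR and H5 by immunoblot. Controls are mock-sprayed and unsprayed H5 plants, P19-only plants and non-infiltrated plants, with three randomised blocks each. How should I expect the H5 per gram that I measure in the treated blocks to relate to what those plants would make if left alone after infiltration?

I first want to know whether the spray could reduce H5 production, since leaves making less protein might look healthier for that reason alone. The most vulnerable step would be gene transfer, but much of that happens in the first two days, before the first spray. Agrobacterium is also inside the leaf, and a mild solution at pH 6.0 on the surface is unlikely to disable it.

Could ascorbate disturb expression or folding afterwards? Each spray supplies 0.5 mmol per block, or about 40 µmol per plant. For roughly 10 to 20 g of leaves, that is at most 2 to 4 µmol per gram, with much less actually absorbed. Leaves already hold a few micromoles per gram and turn it over continually. Ascorbate is also a poor reductant of protein disulphides, so I see little reason for H5 folding in the endoplasmic reticulum to fail. It could ease oxidative stress without appreciably limiting synthesis.

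Then I wonder about the per-gram comparison. Necrotic tissue loses water, which raises apparent H5 per gram of fresh weight, but it also stops making protein and degrades some. These effects pull in opposite directions and should be modest unless much of the sampled leaf has collapsed. Sampling whole, age-matched leaves and noting their dry matter would reveal a large difference.

I would expect the treated blocks to contain about the same H5 per gram as plants left alone, probably within the resolution of an immunoblot, with perhaps a small gain if more tissue stays alive. The unsprayed H5 blocks give that comparison directly, and the mock-sprayed blocks account for wetting, buffer and Tween. Less necrosis with similar H5 would then indicate real relief of stress at the same protein load.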